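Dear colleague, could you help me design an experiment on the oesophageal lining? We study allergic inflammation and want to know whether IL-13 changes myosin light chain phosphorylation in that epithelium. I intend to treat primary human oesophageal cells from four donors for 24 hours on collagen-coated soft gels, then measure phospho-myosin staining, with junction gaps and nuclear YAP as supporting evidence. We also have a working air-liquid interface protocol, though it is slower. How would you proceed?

Make the air-liquid interface cultures your main experiment. In skin models, psoriasis-like cytokines raise myosin light chain (MLC) phosphorylation in keratinocyte monolayers, including those on soft gels, but lower it in epidermis reconstructed from the N/TERT line. A monolayer can therefore give the wrong direction even at a realistic stiffness. For oesophageal cells and IL-13, assume neither agreement nor reversal, and compare the formats as follows.

1. From each donor, prepare monolayers and stratified cultures, using your established oesophageal protocol. Each format needs treated and untreated samples, so that you have several independent comparisons.

2. Apply the same IL-13 dose to both for 24 hours. Add earlier samples if the early response matters to you, since culture conditions could shift the timing.

3. Confirm stimulation in each format. A rise in IL-8 serves for the skin cocktail, while eotaxin-3 induction is the usual marker for IL-13 in your cells.

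4. Fix the tissues overnight in 4% formaldehyde and cut 5 μm paraffin sections. Start with the retrieval used for epidermis, which is 10 mM citrate, pH 6.0, at 95°C for 30 minutes.

5. Stain both formats for mono- and diphosphorylated MLC. Quantify background-subtracted intensity per field and compare each treated sample with its own control. Describe this as phosphorylation, because it is only a proxy for force.

6. Score the YAP nucleus-to-cytoplasm ratio separately, and assess junction proteins in parallel cultures at 48 hours. Don't count either as evidence of myosin activation. Both skin models show junction disruption and nuclear YAP entry despite their opposite MLC responses.

Then compare the direction of change across your donors. Agreement lets you use the gels provisionally for this IL-13 condition. If the directions differ, report the stratified result as your answer and run the rest of the myosin work on inserts.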